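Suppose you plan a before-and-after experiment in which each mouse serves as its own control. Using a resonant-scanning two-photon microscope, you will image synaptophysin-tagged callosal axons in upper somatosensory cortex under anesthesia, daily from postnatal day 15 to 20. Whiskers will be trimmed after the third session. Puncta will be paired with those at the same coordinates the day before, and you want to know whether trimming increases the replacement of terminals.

**1. Does an unpaired punctum show that a terminal formed or disappeared?**

Not necessarily. Most puncta in these axons stay still, but roughly one in six small ones and one in ten large ones move within five minutes, and some split or merge. A move beyond the pairing radius scores as a loss plus a gain, inflating daily turnover by an unknown amount. Movers also travel less by three weeks, so you cannot assume that the error cancels between the earlier and later sessions.

**2. How do you decide whether the pairing rule is usable?**

At days 15 and 20, record 30-minute movies, taking a stack with 1 µm z-steps every 30 seconds. Apply the rule to the first and last stacks, then inspect each apparent gain or loss in the intervening frames. If neighbors shift together or flicker, repair registration or detection first. If false turnover is negligible, confirm that over several hours. Pair across days only if both tests pass.

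**3. What should you report if moves, splits or merges produce false turnover, or movies are unavailable?**

Report net density. With fixed settings, count puncta in the same volume, starting with apparent diameters of 0.5–5 µm. Drop sessions with bone regrowth or altered mean punctum intensity. Calculate D = count/volume, average the three days before trimming (D₁) and the three after (D₂), and report 100 × (D₂ − D₁)/D₁. Plot each field before pooling.

If you have movies, track puncta in 3D, counting steps above 0.1 µm/s as movement provided that exceeds stationary jitter. Give the fraction moving in the first five minutes, separating sizes at about 2.5 µm. Divide movers' path length and net displacement by movie duration. Express splits and merges separately as 100 × events/(puncta × minutes).

Since balanced replacement leaves density unchanged, describe the daily result as net change after trimming.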